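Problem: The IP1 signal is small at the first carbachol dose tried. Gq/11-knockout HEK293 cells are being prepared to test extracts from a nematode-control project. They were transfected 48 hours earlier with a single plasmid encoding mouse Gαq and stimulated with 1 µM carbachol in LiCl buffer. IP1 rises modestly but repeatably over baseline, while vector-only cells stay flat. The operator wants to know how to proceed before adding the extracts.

Keep the single-plasmid transfection and titrate carbachol up to 100 µM, then choose a working dose from the curve. Supplying RIC-8A and extra M3 together matters when the expressed Gαq comes from a nematode, since such a protein can be silent with either addition alone. These cells express mouse Gαq, which responds through endogenous M3 and needs neither. The intended use of the extracts does not change that. Experience varies among labs, so verify in three separate transfections that stimulated minus unstimulated IP1 climbs with dose and exceeds the vector response.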